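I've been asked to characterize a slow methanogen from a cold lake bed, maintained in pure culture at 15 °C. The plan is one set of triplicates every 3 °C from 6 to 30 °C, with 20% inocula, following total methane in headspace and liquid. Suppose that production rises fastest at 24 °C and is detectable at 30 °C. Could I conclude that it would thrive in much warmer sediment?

Methane's lower solubility in warm medium won't distort the comparison, because I'm counting both phases.

However, thriving is a claim about many generations, and I'd be watching roughly two. Wherever harm develops more slowly than the measurement is made, conditions that are briefly tolerated can pass for favourable ones.

Here, cells raised at 15 °C might carry the warm bottles through a single batch, making me overstate both the optimum and the limit. I know that a cold-adapted ammonia oxidizer can start fastest at an unsustainable temperature and still be slowing in its third passage, probably as heat damage accumulates. Whether a methanogen does so needs checking. For now I could claim only initial activity at 24 and 30 °C.

To say more, I'll run 21, 24, 27 and 30 °C alongside the 15 °C control for at least three passages, transferring 20% at a fixed methane total. A sustainable temperature should hold its rate and final yield relative to the control. I'll extend any doubtful series, allow about a year for the cold end, and give the name "optimum" only to the fastest temperature that stays stable.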